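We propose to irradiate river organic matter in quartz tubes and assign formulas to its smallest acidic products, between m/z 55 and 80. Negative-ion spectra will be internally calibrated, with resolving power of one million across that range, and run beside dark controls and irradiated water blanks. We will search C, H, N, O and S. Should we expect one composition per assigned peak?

Contamination is the obvious concern with small acids, but the controls and blanks address it. I also considered the reliance on mass alone, since signals that overlap get credited to the expected species. On blots, for instance, a modified protein running between the tubulins can be scored as tubulin. In organic matter near m/z 300, ions containing P, Cl or F can similarly hide under CHNOS assignments.

That requires a rival composition within about one peak width. Here the width, m/R, is at most 0.08 mDa, and ions this small have few possible compositions. Plausible phosphorus or halogen rivals would appear as separate peaks. Expect one composition per assigned peak, and proceed with the search as written.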